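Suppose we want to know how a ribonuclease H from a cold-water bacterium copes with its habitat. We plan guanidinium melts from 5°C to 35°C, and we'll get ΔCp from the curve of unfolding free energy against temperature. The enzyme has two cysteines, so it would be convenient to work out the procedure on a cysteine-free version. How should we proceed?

Test the very construct you care about. In wild-type E. coli RNase H1, apparent ΔG plateaus below 15°C, dragging fitted ΔCp down, while variants lacking cysteine 63 show no plateau. Whether our enzyme has one is unknown.

So replicate its melts at 5°C and 10°C. Fit Gibbs-Helmholtz to at least five warmer temperatures in identical buffer, and calculate the prediction interval, remembering that a wide one can conceal a plateau. If the cold values track the curve, keep everything. If they consistently miss the interval, try leaving them out, and present both ΔCp estimates.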